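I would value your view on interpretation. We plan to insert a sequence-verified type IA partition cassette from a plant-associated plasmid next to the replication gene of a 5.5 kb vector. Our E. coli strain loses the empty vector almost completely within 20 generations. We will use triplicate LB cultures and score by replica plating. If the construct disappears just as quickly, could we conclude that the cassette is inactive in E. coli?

Most reviewers would first ask whether the vector is too stable to reveal an improvement, but its rapid loss settles that.

My concern is that your test assumes the insert leaves its surroundings alone, although it encodes a protein that spreads over adjacent DNA. Such proteins can reduce the expression of genes they pass over. Where one component both helps and harms, a net change of zero cannot tell you that it did nothing.

Your cassette could be distributing plasmids properly while ParB, advancing from parS, silences the replication gene and leaves too few copies to distribute. You could conclude that this construct is unstable, but calling the cassette inactive would risk a false negative.

To make a negative more informative, set the entire cassette between two symmetric, high-affinity lac operators, with the origin, replication gene and marker beyond them. Put lacIq on the plasmid itself and use no lac inducers. Do not stop at the operators, because without additional repressor a working cassette can still resemble the empty vector. Bound LacI probably bars ParB's way, though that explanation rests on sparse, indirect evidence.

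Then follow four plasmids, empty and cassette-bearing, each with and without lacIq, at 0, 20 and 40 generations, and check copy number by qPCR. Stabilization only with lacIq would point to masking by ParB. Consider reporting no detectable activity in this host only if the flanked cassette also fails with lacIq present.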